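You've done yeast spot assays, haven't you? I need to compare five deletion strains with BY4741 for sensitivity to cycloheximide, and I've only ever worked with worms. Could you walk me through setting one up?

I haven't worked at a bench, but the standard assay is straightforward. Make YPD agar with 0, 0.025, 0.05, 0.1 and 0.2 µg/ml cycloheximide, adding it after cooling to about 55°C. A 1 mg/ml working stock in ethanol is convenient. Match the solvent across plates, and handle the powder in a hood because it's highly toxic. Let plates dry for a day or two so spots don't merge.

Streak all six strains, then grow single colonies overnight in YPD, shaking at 30°C. Dilute to an OD600 of 0.2, grow for about four hours, and adjust all to 0.5. In a 96-well plate, make four serial tenfold dilutions, transferring 20 µl into 180 µl sterile water with fresh tips.

Spot 3 to 5 µl of all five concentrations with a multichannel, mixing just beforehand because yeast settle quickly. Put BY4741 on every plate, and use a paper grid underneath for alignment. Once dry, invert, incubate at 30°C and photograph on days two through four.

Compare strains at a dose where BY4741 still grows well. Sensitive ones fade out earlier in the series, but check the drug-free plate to exclude ordinary slow growth. A pdr5 deletion makes a good sensitive control. Repeat from three independent colonies, and use fivefold dilutions or liquid growth curves if differences are subtle.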